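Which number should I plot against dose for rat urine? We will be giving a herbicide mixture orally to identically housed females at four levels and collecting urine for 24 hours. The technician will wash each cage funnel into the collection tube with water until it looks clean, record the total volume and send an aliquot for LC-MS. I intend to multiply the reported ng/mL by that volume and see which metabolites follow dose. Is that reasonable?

Yes, multiply by the volume.

There is a similar situation in which I would advise against doing so automatically. When the sample is undiluted 24-hour urine from uniformly housed rats on an oral pesticide mixture, amount fits dose only a little better than concentration for most polar metabolites, and by report it fits worse for the remaining analytes. There you would begin with concentration and switch only on clear evidence.

Your technician, however, is washing each funnel into the tube until it looks clean. Each sample will receive a different quantity of water, so its concentration partly measures how long someone squeezed the wash bottle. Doubling the liquid in a tube halves the concentration with no change in what the rat excreted. Multiplying by the total volume cancels that added water.

Here is how to go about it.

1. Measure the combined volume of urine and rinse for each animal before removing any liquid.

2. Mix thoroughly and then take the aliquot, so that it represents the whole tube.

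3. Confirm that the reported concentration accounts for any further dilution during sample preparation.

4. Calculate amount in ng as concentration in ng/mL times combined volume in mL. Use the combined volume because that is the liquid the aliquot came from.

5. If body weights differ, divide by each animal's weight in kilograms, which also matches the way your doses are expressed.

6. Plot each metabolite's amount against dose. Look at rank correlation and the overlap between neighbouring groups as well as the straight-line fit, since a high R² can conceal poor separation at the low end.

Go ahead as you planned, with amount recovered in 24 hours as your dose marker.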